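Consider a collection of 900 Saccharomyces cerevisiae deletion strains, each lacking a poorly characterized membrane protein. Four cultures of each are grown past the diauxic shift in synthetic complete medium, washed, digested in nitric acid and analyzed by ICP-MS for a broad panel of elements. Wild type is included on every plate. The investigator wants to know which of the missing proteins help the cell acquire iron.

Select strains with high molybdenum, low iron or low copper. Iron alone is an unreliable guide, because well-fed cells lacking high-affinity uptake can gain Mo while Fe, Cu, Co, Mn and Zn remain statistically normal. Evidence for this Mo-only profile is limited to one screen in synthetic medium, and under other conditions Fe or Cu can fall. Begin, therefore, by confirming that Mo is quantifiable and rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type under your protocol.

Normalize for biomass and plate, then calculate Z = (strain value − reference median) / robust standard deviation. Start with cutoffs of +3.5 for Mo and −3.5 for Fe or Cu, adjusting for control recovery and false discovery rate.

Interpret high Mo first as possible iron deficiency, including that caused by poor copper supply. Mitochondrial dysfunction is the main alternative, particularly when K and Mn are low. Confirm candidates through growth under iron chelation, iron-regulon induction, rescue by iron or copper, and growth on glycerol with and without those supplements. Normal Mo does not exclude an iron-related gene.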